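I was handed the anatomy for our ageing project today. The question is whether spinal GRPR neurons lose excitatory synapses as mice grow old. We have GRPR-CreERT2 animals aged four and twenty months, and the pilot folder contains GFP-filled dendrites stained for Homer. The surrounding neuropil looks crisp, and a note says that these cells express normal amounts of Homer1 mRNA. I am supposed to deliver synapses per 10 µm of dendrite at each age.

My first concern is whether the marker finds synapses on these particular cells. On GRPR neurons, Homer is often too faint to score. The crisp neuropil and normal mRNA cannot reassure me, because both coexist with that weakness. If counts fell with age, I could not tell lost synapses from faint ones slipping below detection.

So I will label the synapses genetically, co-injecting Cre-dependent PSD95-tagRFP and GFP vectors into lumbar cord at both ages. Tamoxifen follows on day four or five, and perfusion around day 18. I will immunostain GFP and leave red free for the tag.

Working blind to age, I will trace dendrites carrying both labels and count red puncta in their spines and shafts. My measure is ten times the count divided by the length in micrometres, summarised per mouse.

I also need fill-only animals at each age to compare spine density, as PSD95 overexpression could itself change synapses. I cannot assume the tag catches everything, so I will check that most spines have a punctum, and also that puncta face glutamatergic boutons.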